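To judge how thickly motor proteins coat a microtubule, electron microscopists often consult a diffraction signal produced by the motors' regular spacing. But a motor that binds well and wobbles gives a weak signal, because diffraction needs order as well as attachment. Used as a screen, it discards good binders for failing a test that nobody meant to set.

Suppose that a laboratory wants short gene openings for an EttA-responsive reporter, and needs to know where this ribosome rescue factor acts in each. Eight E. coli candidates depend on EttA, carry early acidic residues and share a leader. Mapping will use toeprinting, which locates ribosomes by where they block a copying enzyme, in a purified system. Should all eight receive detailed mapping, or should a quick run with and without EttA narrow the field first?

The quick run also sets an unintended test. Just as a motor must hold still to diffract, a ribosome in difficulty must stay on its message to block copying. At some EttA sites no band appears without the factor, probably because the ribosomes drop off. The shortlist would favour stable stalls and could lose perfectly useful reporters.

Microscopists can find their wobbling motors in averaged images, but no reanalysis will locate a departed ribosome. It has to be caught during the reaction, and a mutant called EttA-EQ2 can do this. Unable to split ATP, it stays on the ribosomes that it binds. Some are trapped at the start codon, yet enough can travel on to be captured at the acidic stretch.

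So keep all eight. Test each with buffer, active EttA and EttA-EQ2, beginning at 5 µM protein, and repeat those treatments with the acidic residues changed to asparagine or glutamine. Assign a site where an internal band appears on the original but not on its neutralised partner.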